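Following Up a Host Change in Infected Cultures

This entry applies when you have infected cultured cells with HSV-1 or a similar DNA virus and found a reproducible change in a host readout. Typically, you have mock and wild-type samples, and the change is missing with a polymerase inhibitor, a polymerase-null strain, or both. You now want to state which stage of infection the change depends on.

1. Add a nonreplicating mutant that still transcribes strongly, such as ICP4-deficient HSV-1. This matters most, because all polymerase blocks share the side effect of lowering total viral RNA.

2. Include a strain without immediate-early expression, plus individual ICP0, ICP22 and ICP27 mutants. These test entry and single regulators.

3. Record genome copies, viral gene classes and your readout for each sample, so that every block is verified.

4. Spike equal quantities of total RNA before ribosomal depletion, and confirm steady rRNA. Report 1,000,000 × viral reads / spike-in reads, since differences in host shutoff bias library fractions.

5. Let one nonreplicating inducer outweigh any number of negative blocks, once a second assay confirms it. A strict requirement allows no exceptions. Treat uniformly negative results as confounded unless some samples reach inducing levels of viral RNA.

6. For transcripts higher in all inducers than in the polymerase-null sample, test existing deletions against parental strains. Nonsense alleles leave the RNA behind.

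7. Describe any explanation based on RNA amount as provisional, and check it in replicates, because support is only correlational.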